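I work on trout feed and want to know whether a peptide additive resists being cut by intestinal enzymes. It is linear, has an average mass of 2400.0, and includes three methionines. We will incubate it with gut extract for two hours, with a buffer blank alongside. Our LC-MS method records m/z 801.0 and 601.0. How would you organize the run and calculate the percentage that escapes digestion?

The most important change is to record the oxidized full-length peptide and count it as undigested. Methionines readily take up oxygen, which moves the peptide out of both your channels without breaking its backbone. Such forms can approach half the total over two hours, enough to make a resistant additive look digestible. Subtracting the blank's loss may not fix this, because the extract could promote oxidation that buffer does not. How much occurs is hard to predict, so measure it at every time point.

1. Add a stable internal standard, such as N,N-dimethylbenzamide, and remove the zero sample before introducing extract. Digest a known substrate in parallel to show that the extract is active.
2. Stop aliquots with a quench you have verified, such as acidified organic solvent. EDTA alone will not stop the gut's serine proteases.
3. Survey the initial and final samples over m/z 300–1200 for fragments and oxygen additions.
4. Build the ion list from (2400.0 + 15.999n + 1.007z)/z, for n oxygens and charge z. For zero, one and two oxygens, use 801.0, 806.3 and 811.7 at 3+, and 601.0, 605.0 and 609.0 at 4+. With three methionines, check 817.0 and 613.0 too.
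5. Integrate every form at its own retention time. Sulfoxides tend to come off earlier and may give several peaks.
6. Total the areas across both charges and divide by the standard's area to get R. The percentage escaping digestion is 100 × R(t)/R(0).
7. Should R drift as oxidation increases, measure relative responses with deliberately oxidized additive and divide each area by its response before totaling.

A shrinking total with accumulating fragments means digestion, while a level total without them supports resistance. If material vanishes without fragments, look into adsorption or other modifications. Report the oxidized percentage as well, because an additive that escapes cleavage may still have lost activity.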